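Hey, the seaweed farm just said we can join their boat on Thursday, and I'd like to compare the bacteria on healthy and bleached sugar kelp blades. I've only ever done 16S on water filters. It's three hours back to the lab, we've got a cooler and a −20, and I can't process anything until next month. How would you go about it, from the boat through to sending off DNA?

I'd freeze blade pieces and wash the bacteria off next month. Ground kelp brings chloroplast DNA that swamps 16S libraries, plus alginate and polyphenols that inhibit PCR. Even swabbing damages kelp cells and can add chloroplast reads.

- Before Thursday, pack sterile scissors, labeled tubes, gloves, ice and a few liters of sterile seawater.
- Aim for 10 to 15 blades of each kind from the same lines and depth. Match the position along the blade, since tips are older, and photograph each one.
- Rinse with sterile seawater and cut 1.5 to 5 g, changing gloves and scissors between blades. Take duplicates, and also sample normal tissue on bleached blades.
- Collect two or three rinse water blanks and three 1 L water samples, if you can filter and freeze those that evening.
- Keep pieces on ice and transfer them to the −20 on return, where a month is fine provided it isn't frost-free. Skip DNA/RNA Shield, since lysed bacteria won't pellet.
- Thaw and shake in sterile PBS with 1% BFR Peroxyvir, a detergent and enzyme mix that loosens biofilm (two hours, 25 °C, 180 rpm). Spin out debris (300 × g, 15 minutes), then pellet bacteria from the supernatant (10,000 × g, 10 minutes, 4 °C).
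- Try extracting with QIAamp Fast DNA Stool, since inhibitor removal matters more than yield and bead beating soil kits can carry more chloroplast DNA. Mix healthy and bleached samples in each batch, with wash and kit blanks, and elute in 50 µL.

Results vary by species, so pilot healthy and bleached spares first. Qubit readings may be barely measurable, so judge by 16S PCR, diluting 1:10 and 1:100 if it fails and purifying further if only dilutions work. Then ship on dry ice, blanks included, for V4 sequencing.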